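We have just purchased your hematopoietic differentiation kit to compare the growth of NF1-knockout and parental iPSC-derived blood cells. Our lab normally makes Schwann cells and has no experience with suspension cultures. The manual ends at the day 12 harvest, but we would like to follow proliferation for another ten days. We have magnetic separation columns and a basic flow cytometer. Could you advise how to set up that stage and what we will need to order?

I would enrich CD34-positive cells at day 12 and grow them in serum-free medium with and without GM-CSF, since saturating cytokines can mask the growth advantage of NF1 loss.

Order CD34 beads for your columns, progenitor medium such as StemSpan SFEM II, human SCF, TPO, FLT3L, IL-3 and GM-CSF, untreated 24-well plates, 40 micron strainers, counting beads, viability dye, and CD34, CD43, CD45 and CD14 antibodies.

1. Strain and enrich the floating cells, checking that both lines have similar CD34/CD43 purity. If both are already mostly positive, skip enrichment.
2. Seed triplicates of 50,000 cells in 0.5 mL with 50 ng/mL each of SCF, TPO and FLT3L, plus 10 ng/mL IL-3. Fill outer wells with PBS.
3. In parallel, test SCF plus 0, 0.1, 1 and 10 ng/mL GM-CSF. Also test SCF plus FLT3L with and without IL-3. NF1 loss activates RAS, and KRAS-mutant progenitors can outgrow controls in SCF plus FLT3L yet fall behind with IL-3. This varies between labs and may not hold for NF1, so check your knockout-to-parental count ratio in each condition.
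4. Feed every two to three days, splitting to stay below a million cells per mL. Aspirating removes your cells, so change medium by spinning at 300 g for five minutes.
5. Resuspend and count live cells on days 0, 3, 7 and 10, correcting for splits. Repeat the staining at the end, expecting CD34 to fall with maturation.

If yields are low, use 10,000 cells in 200 microlitres in 96-well plates. Practise once with parental cells, then compare three independent differentiations.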